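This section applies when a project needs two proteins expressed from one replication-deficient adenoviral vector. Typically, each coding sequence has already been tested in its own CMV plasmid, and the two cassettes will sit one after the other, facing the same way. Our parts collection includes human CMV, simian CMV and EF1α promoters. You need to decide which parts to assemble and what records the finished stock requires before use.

1. Pair CMV with an unrelated promoter such as EF1α, even if expression falls. Simian and human CMV are only about 61% identical, yet they can recombine and nearly eliminate the intervening gene within three passages.

2. Give the cassettes different polyadenylation signals. This avoids another repeat, although it will not protect two related promoters.

3. If both genes require CMV, mix separate vectors and titrate their ratio. This keeps the promoters apart, but some cells will receive only one gene.

4. Digest purified viral DNA from the working passage alongside its plasmid, releasing the upstream gene as a separate fragment. Record new bands or a weakened gene band, because titre, plasmid sequence and downstream expression all miss the deletion.

5. Use qPCR to calculate (upstream gene/backbone in virus) ÷ (upstream gene/backbone in plasmid). This sets a ceiling on the intact fraction, so rebuild if it is low.

6. Repeat these checks for every construct. The supporting evidence covers few vectors and defines no safe level of promoter identity.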